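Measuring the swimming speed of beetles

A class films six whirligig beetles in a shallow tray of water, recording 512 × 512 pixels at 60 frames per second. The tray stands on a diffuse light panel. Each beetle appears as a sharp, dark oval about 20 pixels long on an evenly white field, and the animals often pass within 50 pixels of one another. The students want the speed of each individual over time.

Choosing tracker settings meant for ripples, simply because the tray holds water, could blend neighbouring beetles into one velocity and let poor matches through.

Those settings belong to footage in which the ripples themselves are tracked. Ripples resemble one another and keep changing shape, which probably explains why a Kanade-Lucas-Tomasi tracker makes false jumps among them. There, a 129 × 129 window, one pyramid level and an 8-pixel forward-backward tolerance are a sensible start.

In this tray, each target is a solid body with a sharp outline against a blank field. There is no ripple texture to confuse, so the ordinary settings apply:

```matlab
tracker = vision.PointTracker('BlockSize', [31 31], ...
    'NumPyramidLevels', 3, 'MaxBidirectionalError', 0.25);
```

Select minimum-eigenvalue features on each beetle, track them, and confirm on an overlay that they remain with the same animal. Subtract successive positions to obtain displacement per frame. Multiply the length of that displacement by 60 and by the scale in millimetres per pixel to obtain speed in millimetres per second.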